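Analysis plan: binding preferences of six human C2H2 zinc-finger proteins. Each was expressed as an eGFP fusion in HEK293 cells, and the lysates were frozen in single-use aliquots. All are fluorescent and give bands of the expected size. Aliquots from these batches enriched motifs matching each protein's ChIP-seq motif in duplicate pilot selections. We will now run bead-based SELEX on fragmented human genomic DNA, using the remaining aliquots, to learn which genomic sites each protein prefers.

We will use the existing lysates. Protein source is a concern when a zinc-finger preparation has yet to show specific binding, because human lysate often gives no motif despite good fluorescence and a correct band. Wheat germ extract is then the better starting point. These batches, however, have already produced reproducible motifs confirmed by an independent assay. Source mainly affects whether a motif appears, and seldom which one, so remaking the proteins would add little.

We will thaw a fresh aliquot for each cycle, capture the protein on BSA-blocked anti-GFP beads, and wash away the lysate. The genomic library will be bound for one hour in the zinc-supplemented pilot buffer, washed extensively and amplified. Each protein will be run in duplicate beside an eGFP-only control.

Reads from every cycle will be mapped to the genome, and sites will be ranked by enrichment over the input library and the control. We will report sites supported by both replicates, after checking that the pilot motif is concentrated near their centers.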